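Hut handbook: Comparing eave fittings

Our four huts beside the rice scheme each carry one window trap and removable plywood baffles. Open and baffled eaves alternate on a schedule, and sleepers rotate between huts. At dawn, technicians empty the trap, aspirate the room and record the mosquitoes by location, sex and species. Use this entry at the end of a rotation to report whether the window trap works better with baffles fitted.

The usual approach is to compare the trap's share, T/(T+R), where T is the trap count and R is the room count, and credit any increase to escapees being redirected into the trap. However, baffles can also hinder entry. An emptier room can add about 20 points to the share without one extra mosquito being trapped.

1. Tabulate T, R and T+R per hut-night for each fitting, because the share hides which count moved. Keep female anophelines and culicines apart, since they may respond differently.
2. Estimate each count's baffled-to-open ratio and confidence interval, allowing for hut, sleeper and date, which all affect catches. This step matters most, because the ratio for T tells you whether the trap caught more.
3. Divide the trap ratio by the room ratio, using unadjusted means. This equals the odds ratio of the pooled share and shows which count drove it.
4. Let the counts choose your wording. If T is flat or down and R is down, write that fewer mosquitoes were found in the room, with no demonstrated increase in capture. If T is up and the total holds or grows, call diversion plausible.
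5. If the total fell despite blocked exits, offer restricted entry as a possibility only, because dawn collections do not measure entry. This concern does not arise when known numbers are released indoors.
6. Repeat these checks for percentages calculated against control huts, because baffling the controls changes that denominator too.
7. Quote expected performance for the fitting most like village houses, since that is where the trap will be used. State that uncounted escapees are excluded.

This advice rests on limited evidence, and other labs report mixed results. Check the pattern in our huts each season, and say when an interval is too wide to exclude a real gain.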